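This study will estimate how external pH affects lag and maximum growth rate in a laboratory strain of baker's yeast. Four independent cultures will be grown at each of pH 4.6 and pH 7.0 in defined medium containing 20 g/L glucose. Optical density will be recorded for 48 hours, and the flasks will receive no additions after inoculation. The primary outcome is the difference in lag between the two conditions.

Lag can be attributed to pH only if the medium itself permits normal growth. Ammonium alone acidifies, urea alone raises pH and can retard growth, and even 35 mM citrate-phosphate prolongs lag at neutrality. Both conditions will therefore contain 2.5 g/L ammonium sulfate plus 2.5 g/L urea, whose effects largely offset each other. Na₂HPO₄ and citric acid will be 9.4 and 5.3 mM for pH 4.6, and 16.5 and 1.8 mM for pH 7.0. Media will be pH-adjusted, filter-sterilized and piloted against unbuffered medium. Starting, midpoint and final pH will accompany every estimate.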